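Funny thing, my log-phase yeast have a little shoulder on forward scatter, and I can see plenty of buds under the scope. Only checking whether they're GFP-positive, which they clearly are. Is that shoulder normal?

Yes, that's normal. A log-phase culture is a mixture of small daughters, larger mothers and cells with buds of every size, and a mother with its bud passes the laser as one larger event. That gives a shoulder on forward scatter, which fits what you see under the microscope.

It doesn't affect a yes-or-no GFP call. Gate out the debris, keep the main population with its shoulder, and compare against untagged cells at the same settings if you have them. If you later want to compare brightness between samples, use the same scatter gate throughout, since bigger and budded cells tend to read brighter.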